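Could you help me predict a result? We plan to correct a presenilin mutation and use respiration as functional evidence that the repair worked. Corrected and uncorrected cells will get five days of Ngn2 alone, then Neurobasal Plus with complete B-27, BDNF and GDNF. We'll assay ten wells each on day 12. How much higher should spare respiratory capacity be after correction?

Consider what the repaired cells will have to withstand: your design asks them to show an advantage while shielded from trouble. A benefit tends to shrink from view when the system already does well without it. Biochemists meet this with expansin, a wall-loosening protein whose boost to an enzyme can be undetectable at the optimum pH, yet clear above and below it.

Your equivalent of that optimum is complete B-27, whose antioxidants probably compensate for the uncorrected cells' weakness. You may see no gain, or even slightly higher capacity in the mutant, and wrongly doubt a good repair.

Since antioxidant-rich medium can cover up the mutant's deficit, switch both lines to 2% B-27 minus antioxidants on day 5 and make that your main comparison. Experience elsewhere is mixed, so pilot it beside complete medium and estimate the size yourself. If the effect holds, corrected cells should have the higher ratio of maximal to basal respiration under reduced antioxidant support. That gap can open by day 12 with miR-9/9* and miR-124 added, but with Ngn2 alone you should book a second assay for day 20.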